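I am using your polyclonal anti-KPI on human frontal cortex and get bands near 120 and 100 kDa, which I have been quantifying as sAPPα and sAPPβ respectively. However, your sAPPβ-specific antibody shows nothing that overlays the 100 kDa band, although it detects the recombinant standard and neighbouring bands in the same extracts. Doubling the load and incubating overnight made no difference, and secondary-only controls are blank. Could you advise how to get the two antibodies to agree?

The two antibodies should not be expected to agree, because the 100 kDa band is very unlikely to be sAPPβ. Polyclonal anti-KPI can detect an extra band here in human cortex that neither cleavage-specific antibody recognises. Your controls show that the sAPPβ antibody works, so further optimisation will not help. sAPPα and sAPPβ differ by only 16 residues, about 2 kDa, which cannot explain a 20 kDa gap. Anti-KPI recognises a domain present in both, and in full-length APP751 and APP770, so the 120 kDa band cannot be assigned to sAPPα either.

The identity of the 100 kDa band is unsettled, but the main candidates are these:

- Immature full-length KPI-APP is likeliest if your extraction includes detergent. It will react with an APP C-terminal antibody and be lost from a membrane-free fraction.
- APLP2 has a related KPI domain that a polyclonal may recognise. Depletion with an APLP2-specific antibody would remove it.
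- A truncated APP fragment or an unrelated protein is possible. APP knockout lysate beside its parental line helps expose cross-reactivity, whereas peptide blocking does not prove identity.

I would first homogenise cortex in detergent-free TBS with protease inhibitors and spin at 100,000 g for one hour at 4 °C. Run equal proportions of supernatant and pellet on a 7% or Tris-acetate gel, and probe with anti-KPI and a C-terminal antibody. A band that pellets and carries the C-terminus is full-length APP. If it stays soluble, pursue the other candidates.

For quantification, use the supernatant with cleavage-specific sAPPα and sAPPβ antibodies or ELISAs. Avoid 6E10 on detergent extracts, as it also detects full-length APP. To measure the KPI forms specifically, immunoprecipitate with anti-KPI and blot with each cleavage-specific antibody. Much cortical sAPPβ comes from APP695, which lacks KPI and probably explains some of your neighbouring bands.

Your existing measurements can be kept, but please withdraw any α/β ratio calculated from them. Check that the 120 kDa band overlays the upper sAPPα band, then report it alone as APP-KPI immunoreactivity, calling it secreted only if you have excluded full-length APP. Record the 100 kDa band separately as unidentified.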